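Fifteen minutes at 80 °C is the customary way to stop pepsin digesting the milk protein lactoferrin. It can also greatly weaken the digest's antibacterial action, possibly by unfolding or aggregating active components, so a good candidate looks poor.

Cold can be costly too. Mavirus-like virophages, small viruses that rely on a giant virus, reportedly lose infectivity when frozen as free particles, for unknown reasons. In each case, a convenient temperature step changes the property of interest.

**Worked case**

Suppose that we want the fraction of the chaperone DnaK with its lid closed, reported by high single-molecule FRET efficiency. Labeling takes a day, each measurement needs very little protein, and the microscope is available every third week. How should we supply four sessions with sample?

The long intervals tempt us to freeze one batch, and so to assume that its most delicate features survive. Freezing would correspond to heating the digest, and lid position to potency. Unlike lost potency, however, the change might look like a positive finding.

Labeled EF-Tu shows how. Thawing can unpredictably create a population at efficiency 0.9–1 resembling its compact state, even after flash-freezing in 25% glycerol. The cause is unknown, so for DnaK, overestimated closure is a possibility to test.

Label a small batch before each session and keep it dark on ice. Record fresh replicates under lid-opening conditions. Check every frozen backup under those conditions, and relabel if its fraction above 0.9 increases by more than those replicates vary.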